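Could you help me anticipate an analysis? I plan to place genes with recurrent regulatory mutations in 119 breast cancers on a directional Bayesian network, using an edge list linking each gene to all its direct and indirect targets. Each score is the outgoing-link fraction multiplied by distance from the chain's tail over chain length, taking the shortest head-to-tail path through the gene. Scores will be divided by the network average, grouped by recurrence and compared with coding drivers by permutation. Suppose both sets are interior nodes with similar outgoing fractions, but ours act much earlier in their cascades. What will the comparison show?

The detail that matters is that your edge list includes indirect targets. Every gene is then joined by a single edge to everything downstream of it. For any interior gene, the head of its cascade links straight to it, and it links straight to the tail. The shortest head-to-tail path through that gene is therefore always head, gene, tail.

Choosing the shortest rather than the longest path might only shift scores modestly in a network of direct edges, but here it removes the information you want. Take the cascade A→B→C→D→E→F. Gene B should have a position factor of 4/5 and gene E a factor of 1/5. With your edge list, their shortest chains are A→B→F and A→E→F, and both get 1/2.

Every interior gene's score thus reduces to half its outgoing-link fraction. Since your two sets have similar fractions, they will have similar scores, and the permutation test should show no meaningful difference, even though your genes act much earlier. Dividing by the network average rescales both sets equally, and any trend with recurrence would reflect outgoing fractions alone. Early genes often have more descendants, which could otherwise carry some of the signal, but your assumption of similar fractions closes that route. A null result would say nothing about where these genes sit in their cascades.

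Compute position from the direct edges of the Bayesian network, or use the longest head-to-tail path through each gene. The longest path is well defined because the network is acyclic, and it follows the individual steps instead of the shortcuts. With either change, your earlier-acting genes should score above the coding drivers. You can confirm the problem beforehand by tabulating the current position factor, which will be 0.5 for every interior node.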